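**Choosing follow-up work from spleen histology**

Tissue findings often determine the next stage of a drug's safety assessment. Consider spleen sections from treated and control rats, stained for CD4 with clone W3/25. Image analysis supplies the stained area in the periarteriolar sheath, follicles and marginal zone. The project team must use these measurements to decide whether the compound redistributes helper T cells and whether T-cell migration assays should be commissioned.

Establish which cells are stained before choosing an assay. In the rat marginal zone, CD4 signal comes mainly from resident B cells. Most carry the molecule, almost half at T-cell levels, whereas follicles remain largely blank. A thinner stained band may therefore reflect fewer B cells, although experience with mice would suggest departing T cells.

Co-stain CD4 with IgM or HIS57 and with CD3, then score each lineage by compartment. Pursue T-cell migration only if CD3-positive cells shift. Evidence covers young adults of just two strains, so confirm the pattern in control sections.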